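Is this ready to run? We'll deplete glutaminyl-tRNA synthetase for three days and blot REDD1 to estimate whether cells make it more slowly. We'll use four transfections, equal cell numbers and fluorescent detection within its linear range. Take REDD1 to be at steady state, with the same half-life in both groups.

Saturated bands would be the common objection, but you're working in the linear range.

You are converting an amount into a production rate, which goes wrong when removal differs between samples. Similarly, an active metabolite can dwindle inside drug-treated cells, possibly through export. After your knockdown, REDD1 and phospho-eIF2α can even miss a roughly 70% drop in global synthesis, for reasons nobody has established. Blaming or clearing global translation thus takes labeling and matched inhibitor treatments.

Your inference concerns only REDD1, though, and equal half-lives remove the ambiguity. Its steady-state amount is its synthesis rate divided by its degradation constant, and that constant cancels between groups.

Run it as planned, and report the knockdown-to-control band ratio as relative REDD1 production per cell.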